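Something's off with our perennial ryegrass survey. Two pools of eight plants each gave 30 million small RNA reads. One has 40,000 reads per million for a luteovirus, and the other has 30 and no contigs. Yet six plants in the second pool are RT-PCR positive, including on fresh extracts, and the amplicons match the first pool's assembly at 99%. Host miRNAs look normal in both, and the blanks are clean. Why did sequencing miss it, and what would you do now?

Most likely the second pool is infected but contains too little viral small RNA to assemble. Yield depends on both virus abundance and host silencing activity, so even a pool of mostly infected plants can look negative in a deep library. Your 30 reads per million is about 900 reads, or only three- to fourfold coverage of a luteovirus genome, and siRNAs cluster in hotspots. RT-PCR detects far less virus than assembly needs. With six of eight plants positive and normal miRNAs, pooling and library failure are poor explanations.

I would consider these causes:

- Titre was low in the sampled tissue. Luteoviruses are confined to phloem and vary with leaf age, season and host genotype. Resampling several tillers per plant during cool, active growth should help.
- The virus is abundant but yields few siRNAs in these plants. Silencing may be weak in long-standing infections of perennials, though that is uncertain. Sequencing rRNA-depleted total RNA gets around poor siRNA yield. Avoid poly(A) selection, because luteoviruses have no poly(A) tail.
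- The analysis lost reads because the virus differs outside your amplicon. This is less likely, since abundant reads should still assemble de novo, but relaxed mapping to a wider set of luteoviruses and poleroviruses will check it.

Start by mapping the second pool to the first pool's assembly, allowing one or two mismatches. Reads of mainly 21 and 22 nt along both strands fit viral siRNA, but infected pools can also give sparse reads of mixed lengths or a 24 nt peak. The reads could be spillover, though, as less than 0.1% leakage from the first pool would supply them all. If the libraries shared a run, look for consistent sequence differences between pools, and check whether your blanks were actually sequenced alongside them.

Then run RT-qPCR on the individual plants from both pools, with a host reference gene. Values around ten cycles later in the second pool would account for the thousandfold gap, whereas similar values point to poor siRNA production or recovery.

I would record the six plants as RT-PCR positive and add reference mapping to the survey pipeline. A strong library cannot set a detection limit for the others, so test every pool by RT-PCR, including those without contigs, and count prevalence from individual plants in the positive pools. If you need the genome and total RNA sequencing falls short, sequence overlapping amplicons designed from the first assembly.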